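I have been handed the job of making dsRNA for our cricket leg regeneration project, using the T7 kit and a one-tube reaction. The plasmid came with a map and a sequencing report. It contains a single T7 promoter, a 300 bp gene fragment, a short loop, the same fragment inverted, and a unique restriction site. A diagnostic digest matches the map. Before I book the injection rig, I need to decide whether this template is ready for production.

My first thought is whether any polymerases will run toward each other. When two T7 promoters face inward across one target in vitro, the yield falls severalfold, probably for that reason. With such a plasmid, I would consider rebuilding it with outward-facing promoters and a target copy for each.

This map shows only one promoter, though. Every polymerase moves the same way, and the transcript folds back on itself to form the duplex. The inverted copy is exactly what a hairpin needs. I can use the plasmid unchanged.

I will cut at the downstream site, confirm complete linearization, and purify the DNA. Then I will run a 20 µL pilot for two hours at 37°C. I will treat it with DNase and RNase T1 to remove the template and trim unpaired RNA, purify it, and look for a duplex near 300 bp on a native gel.

My yield in micrograms will be A260 × 46.5 × dilution factor × volume in mL. I will size the production run from the full-length share of that amount.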